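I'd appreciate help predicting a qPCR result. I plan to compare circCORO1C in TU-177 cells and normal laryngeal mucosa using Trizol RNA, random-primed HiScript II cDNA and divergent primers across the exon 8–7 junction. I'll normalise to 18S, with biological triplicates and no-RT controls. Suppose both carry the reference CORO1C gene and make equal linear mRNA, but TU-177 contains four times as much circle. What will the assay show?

Let's start with four circles in TU-177 for every one in mucosa and follow them. Trizol recovers circular and linear RNA together, and with no poly(A) selection we leave neither behind. Random primers then copy both the circle and 18S.

During reverse transcription, the enzyme can travel around a small circle more than once, producing several junction copies from one molecule. That could inflate an absolute count, but we have the same circle and enzyme in both samples, so the factor should cancel in our ratio.

At the PCR step, we ask whether anything else can supply the junction. On ordinary linear cDNA or the reference gene, our primers point away from each other and give no product. Template switching could create an occasional false junction, and equal linear mRNA would make that a similar background in both samples. It would have to equal the mucosal circle signal to pull fourfold down to 2.5-fold, which is unlikely for a readily detectable circle. A single melt peak and a sequenced product would confirm that we are amplifying the intended junction.

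Finally, we divide by 18S. It makes up a broadly similar fraction of total RNA in both samples, so with intact RNA and cDNA diluted enough to keep 18S in range, we expect only a modest shift.

We should therefore see about four times as much circCORO1C in TU-177, relative to 18S. Its ΔCt should be about two cycles lower, giving a ΔΔCt near −2 at good amplification efficiency, with negative no-RT controls.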